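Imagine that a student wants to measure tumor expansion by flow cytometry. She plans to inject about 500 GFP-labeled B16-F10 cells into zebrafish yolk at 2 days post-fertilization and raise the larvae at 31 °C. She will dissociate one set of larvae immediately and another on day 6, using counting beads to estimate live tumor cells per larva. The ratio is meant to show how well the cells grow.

A hasty reading of a low ratio would be that the cells never grew, when they may have multiplied and then been lost.

Question 1. What can happen between her two samples?

Answer. Tumor cells that do well in other places can increase, remain level or decrease in yolk. Under her conditions, B16-F10 burden rises by around two-thirds over three days, drops suddenly between days 3 and 4, and continues downward through day 6. Even perfectly accurate counts at the two ends would miss that sequence.

Question 2. How should she collect and summarize the data?

Answer. Since the course is not the same in every laboratory, she should first compare yolk and perivitelline grafts at 31 °C. Dissociation destroys the animals, so she needs separate replicate pools for each day from 0 to 6, processed identically. She should also image an intact group daily, calculating projected area × mean fluorescence and calibrating it to cell number. Those images let her count distant foci separately, which cytometry of whole larvae cannot do.

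Next she should divide each series by its day 0 value and see whether it actually peaks. If so, growth is peak/initial and persistence is final/peak. Supposing the counts were 500 initially, 850 at the peak and 340 finally, growth would be 1.7 and persistence 0.4. The overall ratio of 0.68 would conceal the expansion. Without a peak, final/initial remains correct.

Question 3. What should she do if she needs the grafts to last until day 6?

Answer. If the pilot shows growth only in the perivitelline space, she should adopt that site. For yolk grafts that grow and then drop, dexamethasone prevents the abrupt loss and leaves more cells on days 5 and 6. She should treat at a dose the larvae tolerate and keep a vehicle control.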